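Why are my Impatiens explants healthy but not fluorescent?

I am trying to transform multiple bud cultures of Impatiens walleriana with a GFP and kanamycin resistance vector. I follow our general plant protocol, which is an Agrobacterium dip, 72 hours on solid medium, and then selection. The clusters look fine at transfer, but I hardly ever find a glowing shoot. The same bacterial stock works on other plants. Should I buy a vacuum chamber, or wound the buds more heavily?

Before doing either, extend co-culture to six days. These buds respond poorly to the standard two or three, whereas after six or seven you can hope for GFP in roughly a third. General protocols stop early to avoid bacterial overgrowth, but nearly dry filter paper controls that for as long as ten days. Use the time it buys you.

1. Adjust the bacteria to OD600 0.5 in half-strength MS (pH 5.4) containing 30 g/L sucrose and 200 µM acetosyringone.
2. Submerge 5 mm clusters for 30 minutes, then pipette away the suspension.
3. Arrange ten per 100 mm dish on filter paper given only about 40 µL of inoculation medium. Leave out the agar.
4. Incubate for six days in darkness at 24°C, watching that they neither shrivel nor become overgrown.
5. Move them straight to bud multiplication medium with 50 mg/L kanamycin and 250 mg/L carbenicillin.

Shoots take five to eight weeks. Support for this timing is narrow, so try shorter and longer periods on your cultivar too. Going beyond seven days has no established benefit.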